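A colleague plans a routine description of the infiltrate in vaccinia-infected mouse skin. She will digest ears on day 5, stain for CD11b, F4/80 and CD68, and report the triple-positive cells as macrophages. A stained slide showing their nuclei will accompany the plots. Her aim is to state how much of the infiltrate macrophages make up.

The panel needs Ly6G and Ly6C before it can support that statement. In day 5 ears, with at least one strain of vaccinia, Ly6G+ cells also stain for F4/80 and CD68, so her gate would combine them with monocytes. The slide would not expose the mixture, because preparations enriched for Ly6G look mainly mononuclear too. She should add both antibodies, choosing clone 1A8 for Ly6G, and split the live CD11b+ cells before reading the macrophage markers. I recommend proceeding with Ly6C+Ly6G- monocytes and Ly6C+Ly6G+ cells reported as separate fractions.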